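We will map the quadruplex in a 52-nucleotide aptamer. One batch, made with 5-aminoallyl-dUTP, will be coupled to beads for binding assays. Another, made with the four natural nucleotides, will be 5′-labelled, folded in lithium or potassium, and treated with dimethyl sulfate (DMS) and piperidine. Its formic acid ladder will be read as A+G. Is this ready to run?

The project combines an unnatural residue with harsh chemistry that is trusted to be selective. Such treatments can act on unfamiliar groups and create products that pass for the expected ones. Indeed, 5-aminoallyl-dU gives cleavage bands in both of these reactions after piperidine, whereas thymine leaves a gap.

For that to upset the numbering, however, the residue must be in the DNA being cleaved. Here it all goes onto the beads. The footprinted batch is ordinary DNA, so the usual rules hold and the protocol can go ahead.

1. Treat with about 1% DMS for two minutes, leaving most strands uncut.
2. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes.
3. Read the ladder as A+G and the DMS lanes as G.
4. Compare each guanine's normalised intensity in potassium and lithium.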